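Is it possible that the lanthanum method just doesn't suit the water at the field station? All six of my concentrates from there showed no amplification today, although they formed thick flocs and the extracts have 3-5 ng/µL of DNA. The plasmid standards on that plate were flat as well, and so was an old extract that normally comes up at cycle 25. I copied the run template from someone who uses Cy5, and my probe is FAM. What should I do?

The likeliest problem is that the run was set to read Cy5 instead of FAM. Your plasmid standards and old extract failed too, so this plate tells you nothing against the lanthanum method or the field station water. You may even be able to rescue the data.

1. Open the run file and check the reporter dye. Change it to FAM and reanalyze, since many instruments record other channels regardless of the dye assigned. Check the passive reference too, because selecting ROX with a mix that lacks it can ruin the curves.

2. If only Cy5 was recorded, the Cq values are lost, but you can do a quick FAM endpoint read of the same sealed plate. Standards that are clearly brighter than the no-template controls confirm that the PCR worked. You'll still need a fresh plate for quantification, using the same extracts.

3. If FAM was recorded and really is flat, check the rest of the copied template. It needs your enzyme's activation step, your annealing temperature, and data collection switched on at the annealing/extension step.

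4. If the settings are right, suspect an omitted or degraded reagent. Run a few standard wells on a gel, well away from your setup area. A band of the right size points to the probe or detection, while no band points to the primers, master mix or cycling. Test fresh aliquots on just a standard, the old extract and a no-template control before using more sample.

On the repeat, run each field extract neat and at 1:10, ideally with an extra well spiked with plasmid. The tenfold dilution should come up about 3.3 cycles later. A much smaller gap or a delayed spike indicates inhibition, which dilution or another column cleanup usually fixes. If the old extract is back near cycle 25 and the spikes behave, you can trust the plate. Then save your own FAM template for next time.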